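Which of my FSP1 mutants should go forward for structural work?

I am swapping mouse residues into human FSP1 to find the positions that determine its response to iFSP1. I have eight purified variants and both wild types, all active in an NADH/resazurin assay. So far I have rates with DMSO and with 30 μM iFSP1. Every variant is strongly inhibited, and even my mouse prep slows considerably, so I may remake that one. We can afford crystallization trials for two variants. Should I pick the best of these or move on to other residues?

Measure an iFSP1 dose-response curve for both wild types, then rescreen the variants at a dose between the two IC50 values, probably near 2 μM. Keep the mouse prep and all eight variants for now.

The compound is human-specific in cells, but it can inhibit purified mouse FSP1. With resazurin, expect an IC50 around 13 μM for mouse and 0.33 μM for human. At 30 μM, even a variant that had become entirely mouse-like would keep only about 30% of its activity. A substitution that weakened inhibition tenfold would keep about 10%, and you could easily dismiss it as having no effect.

1. Verify the wild types by intact mass, since they anchor every comparison.
2. Titrate both from about 0.01 to 100 μM, as solubility permits. Keep DMSO constant, and use the same NADH and resazurin concentrations as for the variants, because IC50 can shift with substrate.
3. Subtract enzyme-free blanks, divide by each protein's DMSO rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h], letting the slope h vary.
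4. Set the screening dose to √(human IC50 × mouse IC50). With a slope of 1, about 2 μM should leave roughly 15% of human and 85% of mouse activity. The tenfold-shifted variant would now stand out at about 60%.
5. Run the variants beside both wild types in independent experiments. Set the boundaries for human-like and mouse-like behavior from the wild-type ranges, checking that these do not overlap.
6. Fully titrate any variant above the human range, and take forward the two with the largest reproducible IC50 shifts toward mouse.

The IC50 values above come from a single laboratory, so trust your own curves if they differ. It is also unclear why mouse protein is inhibited when binding has not been detected, so a shifted IC50 alone does not prove that a residue contacts the compound.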